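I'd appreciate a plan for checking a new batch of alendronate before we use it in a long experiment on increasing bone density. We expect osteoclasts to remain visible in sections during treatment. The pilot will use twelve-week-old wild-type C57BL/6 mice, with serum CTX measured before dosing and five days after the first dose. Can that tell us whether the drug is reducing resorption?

Yes, serum CTX suits this pilot. It misleads in certain dense-boned mutants that retain osteoclasts, notably mice with global Snx10 deficiency, where it can be high although the cells barely resorb in culture. The suggested reasons, neither proven, are a greatly enlarged bone surface or extra collagen breakdown associated with low calcium, high parathyroid hormone and rickets.

You are starting with normal mice and sampling after only five days. Their bone surface will hardly have changed, and any rise in parathyroid hormone would work against a fall in CTX. A fall therefore means less resorption.

1. Randomise mice of the same sex to alendronate or vehicle. Choose the group size from your assay's usual variation and the smallest decrease you need to detect.

2. Take baseline blood at a fixed time of day after a consistent short fast, because feeding and daily rhythm both affect CTX.

3. Give the dose specified in your approved protocol, and handle the vehicle group identically.

4. Bleed again on day five under the same conditions. Separate the serum promptly and freeze it in aliquots.

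5. Run a CTX assay validated for mice, in duplicate. Keep each animal's two samples on one plate, and spread both groups across plates. Confirm that the standards and kit controls pass.

6. Calculate each mouse's percentage change as 100 × (day-five CTX − baseline CTX) / baseline CTX.

7. Compare those changes between groups, and report the difference with its confidence interval. The vehicle group accounts for handling and drift over time.

You do not need osteoclast cultures for this question, and seeing osteoclasts in sections would not overturn the result. If CTX drops clearly relative to vehicle, conclude that the batch suppresses resorption and proceed to the long experiment.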